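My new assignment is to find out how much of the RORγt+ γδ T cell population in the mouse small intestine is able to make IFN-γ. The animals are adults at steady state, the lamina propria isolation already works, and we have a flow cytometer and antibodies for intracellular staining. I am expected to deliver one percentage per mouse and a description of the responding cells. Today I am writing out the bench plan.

The choice that will affect my answer most is what the cells see before activation. With only PMA/ionomycin or anti-CD3, I would label capable cells as nonproducers. IL-12 is tempting, but these cells seem to gain Tbet while keeping their type 3 character, IL-23 receptor included. IL-23 reveals more producers, and most of the extra ones also make IL-17A. Using IL-12 would therefore shrink my percentage and tilt my description toward single producers.

First, I will split each preparation four ways in complete medium at 37°C, for IL-23 priming, IL-12 priming, unprimed stimulation and monensin alone. I want the IL-12 well because the evidence on the difference is slim and I should see its size myself.

Second, the primed wells get mouse IL-23 at 40 ng/mL or IL-12 at 20 ng/mL for 3 hours. No transport inhibitor goes in yet.

Third, I will bring the three stimulated wells to 50 ng/mL PMA and 750 ng/mL ionomycin, add GolgiStop at 1 µL/mL to all four, and incubate for 3.5 hours more.

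Fourth, I will wash with cold PBS, do the viability and surface stains, and fix and permeabilize for RORγt, IL-17A and IFN-γ.

Fifth, I will compute 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells and take away the monensin-only percentage. My report will show both subsets and call the result inducible capacity under the named stimulus.

I expect next to no IFN-γ without priming and distinct double producers after IL-23. If they fail to appear, good IL-17A staining will not reassure me, since activation alone induces it. I will test the IL-23 stock and stain for Tbet. Tbet-deficient cells would make a good negative control if I can get them.

I should not call these conditions optimal, or assume that they carry over to lymph nodes, where this subset largely lacks Tbet.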